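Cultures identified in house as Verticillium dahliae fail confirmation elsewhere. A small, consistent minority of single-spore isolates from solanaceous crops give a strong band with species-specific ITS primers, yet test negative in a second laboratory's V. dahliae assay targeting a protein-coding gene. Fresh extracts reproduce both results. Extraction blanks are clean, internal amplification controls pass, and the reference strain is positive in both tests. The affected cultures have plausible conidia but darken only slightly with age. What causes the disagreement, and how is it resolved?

The likeliest cause is that the ITS primers are cross-reacting with a related fungus, and the second laboratory is right. The best candidate is Gibellulopsis nigrescens, formerly Verticillium nigrescens, which occurs on solanaceous crops, has similar conidia and darkens only modestly. V. nonalfalfae and other Verticillium species are also possible. ITS is multicopy and differs little among relatives, so imperfectly matched primers can still give a strong band. None of the controls described tests that specificity.

Less likely, these are poorly pigmented V. dahliae strains with a variant primer or probe site in the protein-coding target.

The quickest check is microscopy of cultures three to four weeks old. V. dahliae forms black, multicellular microsclerotia, G. nigrescens forms brown chlamydospores singly or in short chains, and V. nonalfalfae forms dark resting mycelium. Absence of microsclerotia alone is inconclusive, as strains can lose them in culture.

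Sequencing settles it. Amplify the discordant isolates and two concordant ones with universal ITS1/ITS4 primers and compare them with ex-type sequences. ITS will identify Gibellulopsis, while actin or TEF1 is needed within Verticillium.

If they are another species, correct the records, adopt the protein-coding assay and keep one isolate as a negative control for specificity. If they are V. dahliae, sequence across the second assay's target and tell that laboratory about any mismatch.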